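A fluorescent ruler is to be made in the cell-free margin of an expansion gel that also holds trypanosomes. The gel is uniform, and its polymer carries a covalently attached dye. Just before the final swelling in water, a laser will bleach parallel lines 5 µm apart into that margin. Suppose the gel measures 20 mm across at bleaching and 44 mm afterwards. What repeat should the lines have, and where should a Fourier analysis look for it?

The lines are written into the polymer itself, so their separation is a distance between points of the very network whose swelling is being measured. The expected repeat follows directly.

1. Let the lines initially sit at positions x(n) = x(0) + np, where n is an integer and p is 5 µm. The dye is bound to the network, so each bleached line travels with the polymer around it.

2. A uniform gel swelling freely multiplies its internal distances by one factor, G. For the interval between bleaching and imaging, G = 44/20 = 2.2.

3. Measured from a fixed point in the gel, each position becomes Gx(n). Subtracting neighbouring positions gives the new period, P = Gp = 11 µm.

4. A pattern that repeats every P has its fundamental Fourier peak at f = 1/P. Here that is about 0.091 cycles per micrometre.

The same reasoning falls short when step 3 is applied to certain biological structures. In procyclic *Trypanosoma brucei* expanded with the formaldehyde/acrylamide protocol, lateral corset microtubule spacing near the coverslip is roughly a quarter greater than the electron microscopy value times the gel factor. Such a spacing has to be found by a broad search of the image's spectrum. The ruler, however, contains no cellular structure that could expand differently or flatten on glass, and its starting period is set by the laser, with no electron microscopy reference involved. Ordinary scaling therefore holds.

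To carry out the measurement, image the swollen margin, take an intensity profile perpendicular to the lines, subtract its mean and Fourier-transform it. Search periods of 10–12 µm around the predicted 11 µm, and record the reciprocal of the peak frequency as the ruler's repeat.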